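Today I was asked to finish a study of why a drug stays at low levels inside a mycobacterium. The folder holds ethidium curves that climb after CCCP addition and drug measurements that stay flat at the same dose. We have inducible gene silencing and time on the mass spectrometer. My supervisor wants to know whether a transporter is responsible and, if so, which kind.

My first thought was an ATP-driven exporter, but that does not follow. CCCP can move ethidium without moving a drug whose level depends on a proton-driven family. Nobody knows how commonly. I'll align the assay conditions, record any remaining null as no detectable effect, and keep every family eligible.

What I need most is a knockdown compared in living and fixed cells. After silencing each candidate for 18–24 hours, with control guides alongside, I'll treat half with 4% paraformaldehyde for an hour. Both halves get 20 µM drug for four hours and two cold washes.

Accumulation is pellet signal divided by the product of starting medium signal and optical density, after internal-standard correction. I'll take depleted over undepleted within each half. If only the living ratio repeatedly exceeds one, I favor efflux. If both do, I suspect leakiness. That reading needs working ethidium fixation controls and no metabolic dependence of uptake or breakdown.

Finally, active transporter should bring drug levels down while similarly expressed inactive transporter should not. Even then, direct transport remains unproven.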